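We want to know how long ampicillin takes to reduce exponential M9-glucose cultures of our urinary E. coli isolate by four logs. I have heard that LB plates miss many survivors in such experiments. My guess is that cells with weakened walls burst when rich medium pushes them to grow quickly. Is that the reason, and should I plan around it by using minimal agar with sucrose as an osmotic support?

Plan around the undercount, but do not build the plan on that explanation. In one uropathogenic strain at least, LB plates yield some 50 times fewer ampicillin survivors from M9-glucose than liquid recovery or imaging does. Those cells are lost mostly while recovering after washout. Why they are lost has not been settled. Weakened walls could contribute, as could the jump to rich medium or the agar itself.

Plates do agree with imaging when that strain is grown and treated with 80 g/L α-methylglucoside. However, this both slows growth and adds about 0.4 M solute, so it does not single out an osmotic cause. Your sucrose agar is something to test, and it cannot yet serve as the reference.

The choice matters because a 50-fold undercount makes a little over two logs of killing look like four. You could call the exposure sufficient much too early. Use a most probable number (MPN) assay:

1. Collect cells before dosing and after each exposure, and wash out the ampicillin.
2. Prepare three dilution series per sample in 48-well plates, moving 50 µL into 450 µL of drug-free M9-glucose at each step. Go far enough to leave the final wells empty of cells.
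3. Incubate with protection against evaporation. Several hours plus about 28 doublings is a reasonable first schedule.
4. Record which wells grow, obtain the MPN from a three-tube table, correct for dilution and divide by the starting count.
5. Put portions of the same samples on any agar you hope to use, and fix any disagreement in the untreated counts first.

Keep an agar only if it comes within about fivefold of MPN at every exposure. A shortfall of around tenfold or more that appears only after treatment, and repeats in fresh cultures, rules it out. Since triplicate MPN itself has about fivefold error, use more wells for ambiguous comparisons and near your target.

Take as your exposure time the point where MPN survival falls below one in ten thousand.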